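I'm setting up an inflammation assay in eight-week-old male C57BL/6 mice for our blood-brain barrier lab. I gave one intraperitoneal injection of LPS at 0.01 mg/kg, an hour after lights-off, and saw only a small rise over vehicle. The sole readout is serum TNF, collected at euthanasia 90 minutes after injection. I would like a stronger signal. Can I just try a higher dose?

Yes, run an ordinary dose-response series. Escalation becomes a problem when mice must survive long enough to show brain fluorescein leak, because a single dose large enough to cause it can also kill. Two evening doses of 2 mg/kg may help there, though results vary between labs and need a local check. Your experiment ends at 90 minutes with serum TNF, which responds far below lethal doses. Compare vehicle with single injections of 0.1, 0.3 and 1 mg/kg, holding lot and timing constant, and choose the lowest that gives a clear signal.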